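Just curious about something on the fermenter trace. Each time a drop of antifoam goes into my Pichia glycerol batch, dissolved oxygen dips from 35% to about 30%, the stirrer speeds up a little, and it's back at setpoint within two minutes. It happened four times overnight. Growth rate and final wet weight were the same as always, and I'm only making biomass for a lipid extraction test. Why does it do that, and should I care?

That's a normal response to antifoam, and you needn't change anything. Antifoam makes small bubbles merge into larger ones, which have less surface area for the same amount of air and escape sooner. It also collects at the bubble surface, where it can slow oxygen transfer. The cells keep consuming oxygen at the same rate, so the level dips until the controller compensates by stirring faster.

At 30%, Pichia still has plenty of oxygen, and your usual growth rate and wet weight confirm that it didn't mind. It would only matter in a much denser run with the stirrer already at maximum, when you'd use smaller doses or more air to stay above about 20%.

Antifoam can carry over into a solvent extract, so wash the pellet once or twice before extracting the lipids. Four drops are unlikely to matter for a rough test, but if you're using mass spectrometry, run an antifoam blank so you can recognise its peaks.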